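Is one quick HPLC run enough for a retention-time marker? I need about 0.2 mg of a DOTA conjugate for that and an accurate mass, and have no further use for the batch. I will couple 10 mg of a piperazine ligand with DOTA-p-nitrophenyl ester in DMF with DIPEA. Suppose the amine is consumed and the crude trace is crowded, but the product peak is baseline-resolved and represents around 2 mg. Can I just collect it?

Collect the resolved product peak now, because it holds about ten times what you need.

The crowding would deserve attention if you wanted a preparative supply. This coupling can leave some conjugate with one to three additional p-nitrophenyl groups, visible by LC-MS in steps of 121.02 above the product. Immediate purification throws those species away. For a ligand that tolerates warm base, the usual choice would then be to stir at 70 °C for 3 hours before HPLC. That clears the adducts, probably by converting them to product, although it has not been shown to give a better yield than purifying at once.

In your case, whatever leaves with the other peaks costs you nothing. You have no use for more conjugate, and the neighbouring peaks do not overlap yours, so heating would only add time.

Remove the DMF and run the C18 column in water/acetonitrile with 0.1% TFA, watching 317 nm to keep p-nitrophenol out of your fraction. Confirm the neutral mass at amine + 386.18, dry the fraction and use it as your marker.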